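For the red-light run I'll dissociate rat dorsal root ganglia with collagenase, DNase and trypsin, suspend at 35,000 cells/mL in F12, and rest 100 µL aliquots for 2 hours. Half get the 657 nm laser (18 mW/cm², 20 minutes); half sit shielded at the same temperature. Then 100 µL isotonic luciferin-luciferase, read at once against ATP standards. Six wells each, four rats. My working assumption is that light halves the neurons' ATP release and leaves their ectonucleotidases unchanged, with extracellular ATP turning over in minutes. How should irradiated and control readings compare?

With luciferin and luciferase in excess, light output is proportional to the ATP available in the medium. The reagent is isotonic, so the cells stay intact and the signal reports extracellular ATP. That pool reflects a balance between release and breakdown by ectonucleotidases. At the low concentrations expected from about 3,500 cells per well, those enzymes are far from saturated, so the steady level is proportional to the release rate divided by the breakdown rate constant.

Halving release while leaving breakdown unchanged therefore halves the steady level. Because turnover takes minutes, the 2-hour rest allows ATP spilled during dissociation to clear, and the 20-minute exposure is long enough to approach the new balance. For example, with a 5-minute half-life and a prompt effect of light, the level would reach about 53% of control by the end.

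Could the laser lower the reading by destroying ATP directly? The dose is about 22 J/cm², but light has to be absorbed to drive a reaction, and ATP absorbs near 260 nm and essentially not at all at 657 nm. Indirect damage would need a sensitiser that absorbs red light, and the riboflavin and phenol red in F12 absorb at shorter wavelengths. The controls are at the same temperature, and the luciferase is added only after exposure. There is no credible route to appreciable ATP loss from the beam itself.

Irradiated wells should read roughly half as much as controls after blank subtraction, or a little above half to the extent that non-neuronal cells and the reagent addition contribute ATP. The twofold dilution by reagent applies equally to both groups and leaves the ratio unchanged. I'll convert readings to ATP using the standards, average the six wells per condition for each rat, and compare the four paired values, expecting an irradiated-to-control ratio of about 0.5 to 0.6.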